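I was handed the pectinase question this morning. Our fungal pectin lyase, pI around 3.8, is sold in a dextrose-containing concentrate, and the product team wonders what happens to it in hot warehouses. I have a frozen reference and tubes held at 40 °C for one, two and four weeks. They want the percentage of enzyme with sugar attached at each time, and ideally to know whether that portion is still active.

Boronate affinity should separate the glycated molecules, and my biggest decision is the loading buffer. Enzyme and ligand will both be negative, which tempts me toward the usual 250 mM ammonium acetate plus magnesium. But that can hold unglycated enzyme on the column, and I would blame the warehouse for it. Perhaps salt screens a repulsion that prevents sticking, though that explanation is untested.

First I'll remove dextrose and small UV absorbers by size exclusion. My loading buffer will be just 100 mM ammonium acetate (7.71 g/L), brought to pH 8.6 with sodium hydroxide. For elution I'll include 400 mM sorbitol (72.9 g/L), since skimping could strand protein and make the answer too low.

On our 7.5 × 75 mm TSKgel Boronate-5PW, I'll use 0.8 mL/min at 40 °C, with 6 minutes of loading, 10 of elution and 5 of cleaning in 100 mM acetic acid, then re-equilibrate.

Before running the series, I'll inject the reference and the four-week sample repeatedly at salt levels on either side of 100 mM. I want the smallest reference bound peak I can get reproducibly. These settings derive from a single different enzyme, so my limit may differ. I'll also raise the sorbitol to make sure the bound area has levelled off.

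Less salt will reduce binding of stored enzyme too, so I need intact masses for both fractions. Only substantial +162 Da glucose adducts in the flow-through would persuade me to add salt back. In the bound fraction I'll watch for unglycated species, such as a −18 Da stress variant, which subtracting the reference wouldn't fix.

From blank-corrected 280 nm traces I'll calculate bound / (bound + flow-through), label it apparent glycation, and show the reference beside every time point.

My enzyme may dislike alkali, so fractions for activity get acetic acid immediately. Loading in acid is no shortcut, because I should expect binding to vanish below about pH 6.5.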